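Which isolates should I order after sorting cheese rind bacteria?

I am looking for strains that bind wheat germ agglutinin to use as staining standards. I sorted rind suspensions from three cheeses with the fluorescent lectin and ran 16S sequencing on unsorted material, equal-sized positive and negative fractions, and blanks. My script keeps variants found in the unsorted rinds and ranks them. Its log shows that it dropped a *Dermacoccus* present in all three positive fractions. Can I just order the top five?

Save a place for the *Dermacoccus*, and search that log for other variants that recur in positive fractions. Zero input reads may only mean that a cell was rare before you concentrated it. Even if it came off a cheesemaker's hands, or yours, it could be an excellent staining standard.

Keep these variants outside the ranking, since replacing zero with a small number produces an arbitrary score. Move them down your shopping list if reagent blanks, sheath fluid or negative fractions contain similar amounts.

Rank the well-measured variants (seen in all rinds, above 0.1% in two or more) by averaging positive gate proportion × positive abundance / unsorted abundance. Then order from both groups, covering each species that a chosen variant matches. There is too little evidence to say which group will pay off more often.

Stain pure cultures over a concentration range that includes your sorting dose, with unstained controls. Keep those whose signal drops with a competitor such as chitin hydrolysate. A failure may reflect the strain or medium, while a success establishes binding without showing that the organism lives on cheese.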